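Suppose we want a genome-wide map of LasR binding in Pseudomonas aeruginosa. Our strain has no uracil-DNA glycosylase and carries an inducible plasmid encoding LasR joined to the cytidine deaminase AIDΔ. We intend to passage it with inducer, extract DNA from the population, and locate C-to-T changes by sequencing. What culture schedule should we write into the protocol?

Start with what is measured. The fusion deaminates cytosines near bound LasR, and replication fixes the changes as mutations. At a given position, the fraction of edited reads estimates f(t) = E(t)/N(t), where E counts edited copies and N counts all copies at harvest time t.

Next, connect this to detection. At read depth D, we expect D × f(t) edited reads. For a fixed sequencing effort, we therefore want the time at which f is largest.

It is tempting to argue that daughters inherit edits, so f can only increase. But inheritance keeps an edit within a lineage, and it does not fix that lineage's share of the culture. In this very system, f at target promoters is highest at about 24 h and is lower after further induction and passaging. Edited cells might grow more slowly, or cells making little fusion might take over, but neither explanation is established and the argument needs neither.

It follows that a later harvest takes more time and yields fewer edited reads at the same depth. We should collect at the maximum.

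One workable way to get there is to shake cultures at 37 °C in LB with the plasmid's antibiotic and induce at an OD600 of 1.0. For an arabinose-controlled construct, add 0.4% arabinose and 20 μM 3OC12-HSL. At 12 h, dilute fivefold into fresh inducing medium.

Nothing in the formula fixes the peak's position, so changing the regulator, host, deaminase or conditions calls for a check. Sanger-sequence bulk PCR products of two or three detectably edited targets from three independent cultures at 12, 24, 36 and 48 h, saving pellets. If f falls by more than the replicate scatter, use the peak pellets. Otherwise, use the earliest time with maximal editing.

Our strain's timing is already known, so we harvest at 24 h, when the second 12 h round ends.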